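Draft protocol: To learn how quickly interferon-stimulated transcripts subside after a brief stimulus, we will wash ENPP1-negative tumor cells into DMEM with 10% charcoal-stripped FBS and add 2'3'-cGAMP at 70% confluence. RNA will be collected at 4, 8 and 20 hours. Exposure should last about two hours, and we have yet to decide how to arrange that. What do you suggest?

Comments: Any scheme that lets the stimulus fade unaided would depend on a treated additive retaining its original activity. Treatment aimed at small molecules offers no promise that a particular enzyme still works.

Ordinary FBS breaks down cGAMP, but if your serum doesn't, the pulse becomes continuous exposure, and the response may seem misleadingly long-lived. Stripped FBS can lack that activity, for reasons not yet identified. As your cells have no ENPP1, expect most of the dose to remain overnight unless you remove it.

1. At two hours, aspirate and wash three times with warm medium.
2. Refeed with cGAMP-free medium, and time the decline from then.
3. Assay the fresh medium for residual cGAMP.
4. Since the evidence covers one product, check your lot with 100 ng/mL in cell-free wells, diluting the zero and 20-hour samples equally.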